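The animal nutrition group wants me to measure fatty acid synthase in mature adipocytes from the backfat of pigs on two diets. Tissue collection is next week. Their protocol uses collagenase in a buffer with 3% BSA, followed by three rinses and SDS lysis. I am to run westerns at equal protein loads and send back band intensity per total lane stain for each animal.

The denominator worries me. Fat cells hold very little protein, whereas this buffer holds 30 µg per microliter, and rinsing does not dependably remove it. Both the BCA assay and the stain would count leftover albumin as pig protein. A lane that was half albumin would show half the true expression, so uneven carryover could pass for a diet effect.

Nobody needs these cells alive afterward, so I will keep BSA out from the start. I will shake minced backfat in albumin-free buffered salts with glucose and 0.05% collagenase I for 45–60 minutes at 37°C, filter through 250 µm nylon, and rinse three times, also without albumin. Then I will lyse two volumes of cells with one of 1% SDS plus protease inhibitors, spin at 14,000 × g for 10 minutes, and load 10 µg from the aqueous layer.

I cannot assume pig cells will tolerate the change. Before collection, I will halve a practice piece, digest with and without BSA, compare yields and blot for BSA.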